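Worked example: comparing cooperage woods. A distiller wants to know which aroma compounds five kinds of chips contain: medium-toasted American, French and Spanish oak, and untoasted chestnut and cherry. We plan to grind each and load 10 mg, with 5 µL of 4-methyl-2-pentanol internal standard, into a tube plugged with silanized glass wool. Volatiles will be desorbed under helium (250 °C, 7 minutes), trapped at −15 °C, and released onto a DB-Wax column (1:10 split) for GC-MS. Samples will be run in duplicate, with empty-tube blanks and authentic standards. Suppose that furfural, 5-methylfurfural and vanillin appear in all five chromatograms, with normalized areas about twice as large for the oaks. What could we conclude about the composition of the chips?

First ask whether the analysis could make these compounds. Coopers toast wood at roughly 150–230 °C, converting hemicellulose to furfurals and lignin to vanillin. Seven minutes at 250 °C will do the same to 10 mg of powder, even under helium. Toasted wood normally contains far more of these compounds, so untoasted chips giving half the oak signal suggests substantial formation in the tube. Blanks and standards contain no wood and cannot reveal this, and yields vary between woods, so there is no common background to subtract. We cannot conclude that all five originally contained these compounds, or that the oaks contained twice as much. That requires analysing room-temperature solvent extracts.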